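Dear student,

To estimate cell division in young mouse brains, one might count sister astrocytes lying side by side. But as the tissue matures, sisters drift apart more slowly, and some probably stay put, so pairs abound when division is almost over.

Likewise, fly cells given an actin inhibitor take up fluorescent dextran slowly, yet eventually hold as much as untreated cells, since they also expel it slowly. Each tally depends on an exit that nobody was watching, which brings me to your experiment.

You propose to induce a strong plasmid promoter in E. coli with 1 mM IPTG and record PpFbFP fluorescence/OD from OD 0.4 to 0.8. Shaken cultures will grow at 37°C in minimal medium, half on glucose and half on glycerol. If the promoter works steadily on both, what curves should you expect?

A flat line requires that gains balance losses. Your pool is glowing protein, drained by breakdown and growth. Slow exit flattered the astrocytes and fly cells, whereas protein destruction will shortchange your promoter.

Expect falling curves, steeper on glycerol, which could pass for regulation by carbon source. That detail comes from experience with PpFbFP and EcFbFP, and no analogy would supply it. Degradation contributes, and flavin supply may also lag behind synthesis. Please use iLOV, which stays nearly level, and grow an otherwise identical YFP strain beside it on each carbon source, with good aeration. After subtracting nonexpressing-cell background, believe a promoter trend only when YFP confirms it.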